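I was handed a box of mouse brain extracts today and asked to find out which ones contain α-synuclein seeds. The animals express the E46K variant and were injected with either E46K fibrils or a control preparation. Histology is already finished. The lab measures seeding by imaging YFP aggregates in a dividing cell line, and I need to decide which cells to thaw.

Ordinarily I would match the reporter to the seed, but E46K alone can stay blank with aggregate-laden brain. Cell division may simply outrun a slow strain. I will thaw the full-length E46K,A53T α-synuclein–YFP line, keeping E46K for fit and adding A53T for speed. That reasoning is unproven, so I will try both lines on histology-positive brains first. Around day four, I will compare total aggregate fluorescence per cell with each line's own control-brain baseline, then run the box on whichever gives the cleaner separation.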